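A neuroscientist imaging rarely firing neurons would naturally assume that more of a sensitive calcium indicator simply gives a better view. In the mouse dentate gyrus, however, strong expression of a slow indicator makes neurons more excitable, possibly by buffering calcium, and can bring on seizures weeks later.

Microbiologists meet a similar difficulty with bacteria that gather in squid. A strain that ordinarily builds large clumps forms small, loose groups when it carries a fluorescent signalling sensor, perhaps because it makes so much reporter. In both cases the cells glow convincingly while the label changes the behaviour being recorded.

**Worked case**

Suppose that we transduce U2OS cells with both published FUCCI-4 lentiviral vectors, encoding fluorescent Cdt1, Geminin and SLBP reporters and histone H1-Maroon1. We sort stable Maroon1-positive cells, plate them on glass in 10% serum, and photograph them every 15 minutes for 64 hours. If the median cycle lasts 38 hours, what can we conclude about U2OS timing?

Every cell timed would contain a probe lodged in a structure that the process depends on. Such a probe can shift the process without killing anything, and replicates will agree because all share the shift.

The histone fusion corresponds to the indicator or sensor, and proliferation to firing or clumping. The analogy cannot supply a direction, but stable lentiviral H1-Maroon1 can slow U2OS growth. The evidence is thin, the size is unknown, and disturbed chromatin is only a possible explanation. The 38 hours would describe this engineered line and might overstate the normal cycle.

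Delete H1-Maroon1 before packaging. It reports mitotic condensation, and the other three reporters suffice for G1, S and G2. After confirming the map, cut the SLBP plasmid with EcoRI, purify and religate the backbone, and sequence the junction. Give each vector its own resistance marker, since all remaining colours oscillate. Sort along the cycling trajectory, excluding Geminin-low cells brightest for both Cdt1 and SLBP, which resemble G1 but are often quiescent or senescent. Compare growth with parental cells before reporting a cycle length.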